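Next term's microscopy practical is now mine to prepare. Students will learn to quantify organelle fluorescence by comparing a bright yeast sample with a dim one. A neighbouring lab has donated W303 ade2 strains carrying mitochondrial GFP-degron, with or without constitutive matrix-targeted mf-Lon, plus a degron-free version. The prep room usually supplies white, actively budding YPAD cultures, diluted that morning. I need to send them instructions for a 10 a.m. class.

White, actively budding ade2 cells still have adenine to spare, and in that state the protease removes little or no GFP. Loss only becomes visible as adenine is used up and division slows. With the standard preparation, my students would get two bright samples.

My request will specify synthetic complete medium containing 19 mg/L adenine and 2% glucose. At 5 p.m. the day before, staff should pick fresh colonies into 5 mL in 50 mL tubes and leave them at 30°C and 180 rpm. That gives 17 hours, within the 16–18 hour window. I will underline that there must be no morning dilution and no adenine top-up, and that red cultures are what I want.

All three strains should be collected together and imaged at one exposure, as GFP without a degron gets brighter under these conditions. The handout will explain that vacuolar glow in the mCherry channel is pigment. Plain YPD is untested, so I won't accept it as a substitute. I will rehearse the schedule a week ahead.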